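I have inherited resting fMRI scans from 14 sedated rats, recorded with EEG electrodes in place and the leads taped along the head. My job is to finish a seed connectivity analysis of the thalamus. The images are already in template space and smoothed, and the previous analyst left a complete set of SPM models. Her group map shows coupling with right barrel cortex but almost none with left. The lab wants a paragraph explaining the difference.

Before I explain it, I need to know whether left barrel cortex was in the analysis. EEG hardware can lower image intensity nearby, with the leads a likely cause. By default, SPM retains a voxel only if it stays above 80% of the global mean in every volume, and only voxels retained in all rats reach the group model. One dark patch in one rat could produce this map. Averaging her contrast images over the region would not help, because excluded voxels have no estimates.

So my first job is to put her group mask and all 14 individual masks over the anatomy and tabulate the fraction of each barrel field covered. Next I will view each mean functional image and see whether dark areas match the holes and the taped leads. If brightness and coverage are both fine, I can leave the images alone.

If I find discarded cortex that still carries signal, I will call each rat's smoothed, normalised mean M and average those images to make G. I will form C = G / M, leaving out voxels where M is nearly zero, multiply each of that rat's smoothed volumes by C, and rerun both model levels.

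Then I must reopen the masks. Support for this rescaling is slim, and I cannot assume it works in rats. If identical taping darkened every animal, G will be dark there too. My fallback is a lower intensity threshold with an explicit rat brain mask.

Once the region is covered, I will regress connectivity on regional 1 − M / G. A slope would suggest that dimming still affects the estimates, although a flat line from 14 animals proves little. Multiplication cannot improve temporal signal-to-noise ratio, so I will compare that across sides before directly testing equally covered barrel fields. If the left signal is unusable, my paragraph will say that it could not be assessed.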